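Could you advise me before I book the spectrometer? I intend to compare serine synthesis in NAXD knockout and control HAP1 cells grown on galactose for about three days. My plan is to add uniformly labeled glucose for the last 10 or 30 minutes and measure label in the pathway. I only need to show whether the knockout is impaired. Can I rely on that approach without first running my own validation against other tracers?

Yes, because it is established for these very lines and conditions. Although sustained growth on glucose conceals the defect, either pulse length labels 3-phosphoglycerate well and similarly in both lines, while the knockout labels phosphoserine and serine less. Glutamine would deliver less label to the precursor.

You need only pilot the dose, as no optimum is known. Add the tracer to the existing medium, wash, and extract in 4:1 methanol/water at −20 °C. Correct for natural abundance, express M+3 as a share of M+0 through M+3, and report the knockout's lower product fractions as impaired synthesis.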